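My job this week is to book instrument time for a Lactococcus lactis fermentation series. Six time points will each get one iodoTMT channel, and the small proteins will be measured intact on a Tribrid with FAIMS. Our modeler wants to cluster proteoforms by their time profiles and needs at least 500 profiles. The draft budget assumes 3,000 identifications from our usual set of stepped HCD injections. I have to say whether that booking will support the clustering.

A profile needs all six reporters, so I should budget on identifications × cysteine fraction × completeness. Energies that sequence whole proteins release their reporters poorly. With stepped HCD at 30/40/50%, I expect only 3,000 × 0.4 × 0.25 = 300 profiles, however accurate those few look. The draft falls short.

I'll request a 25% CID scan for identification plus an 80% HCD scan for reporters on each precursor. Identifications should drop to about 2,100, but completeness should rise to around 0.6, giving 2,100 × 0.4 × 0.6, or about 500 profiles.

That leaves no margin. I'll keep stepped FAIMS voltages and a 2 m/z window, and price gel fractionation of the pool as a fallback, allowing roughly eight times the hours for twice the profiles.

Because these planning rates may not hold on our instrument, the first booking will be a pilot. The share of its cysteine-containing identifications with six reporters will replace my 0.6 before I commit to the modeler.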